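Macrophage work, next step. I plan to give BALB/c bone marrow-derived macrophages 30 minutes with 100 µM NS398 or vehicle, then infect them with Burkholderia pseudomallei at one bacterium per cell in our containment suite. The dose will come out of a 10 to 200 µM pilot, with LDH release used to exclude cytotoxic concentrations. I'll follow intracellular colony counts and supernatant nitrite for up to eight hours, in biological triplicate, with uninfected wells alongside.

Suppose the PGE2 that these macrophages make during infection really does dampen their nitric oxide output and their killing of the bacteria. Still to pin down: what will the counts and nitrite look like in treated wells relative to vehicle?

NS398 at 100 µM is well above what COX-2 inhibition requires, so PGE2 synthesis should be largely shut off. Could off-target actions change the outcome? To reverse it, they would have to impair killing by more than PGE2 removal improves it. The likeliest route is cell damage, which the LDH pilot screens out, and the dose series will show whether lower concentrations act alike. COX-2 and inducible nitric oxide synthase both take hours to appear, so early samples should be similar, with little nitrite, and uninfected wells should stay near baseline. By about six to eight hours, I expect fewer intracellular bacteria and more nitrite in treated wells than with vehicle.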